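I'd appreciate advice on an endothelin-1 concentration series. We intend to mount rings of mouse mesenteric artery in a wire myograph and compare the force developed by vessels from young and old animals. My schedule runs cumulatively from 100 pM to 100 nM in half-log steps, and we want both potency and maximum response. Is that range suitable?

Yes, it is. Nanomolar endothelin-1 calls for caution when the readout is neuronal firing in brain slices. In male mouse basolateral amygdala, 1 nM wipes out evoked pyramidal cell spikes, and apparent vessel narrowing and recording instability make that hard to interpret. You are measuring force in isolated arteries, so contraction is the very response you want, and you need the upper doses to define its maximum.

Equilibrate and normalize the rings as usual, then obtain a reference contraction with high potassium. Wash back to baseline and add the peptide cumulatively, letting force level off before each addition. Run one curve per ring, because endothelin-1 binds tightly and washes out slowly. Treat the endothelium the same way in both age groups.

Express force relative to the potassium response, and fit a sigmoid against log concentration to estimate the half-maximal concentration and the plateau. Compare ages with the animal as the experimental unit. Go ahead with the full series through 100 nM.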